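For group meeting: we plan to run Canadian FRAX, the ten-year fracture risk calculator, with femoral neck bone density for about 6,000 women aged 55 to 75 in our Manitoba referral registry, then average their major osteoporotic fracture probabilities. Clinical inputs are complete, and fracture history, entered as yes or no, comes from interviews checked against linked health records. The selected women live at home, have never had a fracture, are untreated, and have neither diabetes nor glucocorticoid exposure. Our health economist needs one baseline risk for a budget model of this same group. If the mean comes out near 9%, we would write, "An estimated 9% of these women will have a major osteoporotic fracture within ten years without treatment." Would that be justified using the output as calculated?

I need to be clear about what each output represents. FRAX gives the probability of at least one hip, clinical spine, forearm or humerus fracture within ten years. Averaging individual probabilities gives the expected proportion of women affected, which is what the sentence describes.

My first concern is that some women will die before they can fracture. FRAX already treats death as a competing event, so a further mortality adjustment would count it twice.

Next I wonder what the yes-or-no fracture entry hides. It ignores the number, site and recency of previous fractures, which could matter greatly in a referral registry. But these women have had none, according to both interviews and records. Some may have silent vertebral fractures, though that is also true of the women with negative histories on whom such a calculator is built.

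Could the same inputs conceal a different risk for other reasons? Diabetes, glucocorticoid dose and existing treatment could each do that, and all are excluded. The women live at home, so the unusual fall and death rates of institutional care do not apply. Referral probably selects for low bone density, but that is measured and entered. The Canadian model fits their country, their ages are within range, and the result is being applied to this same group. Individual differences in falls or spine density remain, but nothing in the selection points to a large shift in the mean.

Some women will start treatment later, but the economist wants the untreated baseline, and the sentence says so. It also counts women rather than fractures and presents the figure as an estimate.

I find no reason to adjust the output. If the mean is near 9%, I would use it as calculated and keep the sentence as written.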